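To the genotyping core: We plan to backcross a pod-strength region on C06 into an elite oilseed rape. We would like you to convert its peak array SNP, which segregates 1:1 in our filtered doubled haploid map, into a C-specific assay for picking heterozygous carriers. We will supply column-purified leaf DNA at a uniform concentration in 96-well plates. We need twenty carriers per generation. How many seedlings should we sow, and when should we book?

Uneven DNA is the usual threat to such a schedule, but your purified, normalised samples take care of that. Our concern is that you are moving from one detection method to a more selective one, in a material that contains a near twin of the target. The less selective method may report the twin when the target is missing, while the stricter one reports nothing.

Your twin is the A-subgenome homoeologue. If the donor lacks this C segment, the new assay will see only the elite chromosome in a heterozygote. Carriers will look like non-carriers, and you could discard them all, however many you sow.

Contrasting parental calls and 1:1 segregation don't exclude this. A SNP can show both inside a segment that one parent has lost, probably because its probe reads the homoeologue. How often this happens is unknown, so book a check of the parents first. Send us the unfiltered calls, which we will order by physical position, looking for neighbours that fail together in one parent and the same half of the lines. We will also Sanger sequence an amplicon shared by A and C. Double peaks at the distinguishing bases indicate both copies, whereas A-only peaks suggest loss of C.

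If both parents have both copies, we can convert the SNP. Otherwise, allow time to find the junctions with long reads and build an assay across one. Once the assay works on known heterozygotes, such as your F1, book the run and sow about sixty seedlings, expecting half to be carriers.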